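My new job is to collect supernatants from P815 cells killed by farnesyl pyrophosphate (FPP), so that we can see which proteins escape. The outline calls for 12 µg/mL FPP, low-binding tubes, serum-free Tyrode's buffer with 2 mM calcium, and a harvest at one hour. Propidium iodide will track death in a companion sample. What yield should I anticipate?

The stimulus has to cross a solution containing something that can turn it into a solid. Whenever that happens, the amount on the label may overstate what the cells get, and with a steep response a modest loss can erase the effect.

FPP can precipitate with calcium around, even though it can't kill without it. In Tyrode's, P815 death takes roughly 30–60 µg/mL, so I expect little beyond background. I could end up reporting that FPP death releases few proteins when hardly anything had died.

These cells do respond at 9–12 µg/mL if they get FPP in saline before any calcium. Avoiding precipitation probably explains that, though the buffers differ in other ways too. I'll wash twice in calcium-free PBS, resuspend in 0.9% NaCl, and give FPP a 10-minute head start. Then I'll add CaCl₂ to 2 mM, count the hour from there, and confirm dye uptake before harvesting.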